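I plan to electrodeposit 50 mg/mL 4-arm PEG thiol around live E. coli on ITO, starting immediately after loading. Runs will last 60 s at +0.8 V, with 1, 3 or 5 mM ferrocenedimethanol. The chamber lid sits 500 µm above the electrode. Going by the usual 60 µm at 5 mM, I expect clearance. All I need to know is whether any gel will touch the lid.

You might worry about cells piling up first, but depositing immediately leaves them little time to settle.

The range of concentrations is more interesting, because the polymer may be sharing its oxidant. Live cells probably reduce oxidized mediator, and when delivery is slow, that leaves almost none for crosslinking. Below about 2 mM, charge passes with little gel growth, so your 1 mM run may well be affected.

However, that can only make a gel thinner, and you are asking for an upper limit. The 60 µm figure already applies to your highest concentration with cells present, and such gels rarely exceed 100 µm. Expect all three to clear the lid comfortably, and use the chamber as planned.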